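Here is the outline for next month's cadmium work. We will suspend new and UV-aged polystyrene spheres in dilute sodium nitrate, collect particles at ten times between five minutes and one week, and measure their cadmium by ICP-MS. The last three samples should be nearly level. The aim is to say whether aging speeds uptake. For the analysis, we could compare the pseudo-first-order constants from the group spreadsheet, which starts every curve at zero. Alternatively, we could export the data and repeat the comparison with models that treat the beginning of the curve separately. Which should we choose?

The spreadsheet fits q = qe[1 − exp(−kt)], which makes one constant describe the whole curve. Cadmium uptake by polystyrene commonly begins with a fast rise, so that constant blends two timescales. It is often about double the slow-phase value, and sometimes ten times it. New and aged spheres need not be affected equally, and even a threefold difference can reverse. I recommend exporting the data.

First fit q = qe − (qe − q0)exp(−kt), freeing the intercept q0 and removing the (0,0) row. Leaving that row in preserves most of a large gap.

This is only a partial cure, and a small q0 does not exclude blending. So also fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], integrated from zero uptake. Here r0 is the initial rate, τ the relaxation time and qe the plateau.

Confirm linear sorption and no more than 10% depletion, then inspect early and late residuals and vary the starting guesses. If k falls substantially, report each phase separately. State that aging speeds uptake only if both refits show it.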